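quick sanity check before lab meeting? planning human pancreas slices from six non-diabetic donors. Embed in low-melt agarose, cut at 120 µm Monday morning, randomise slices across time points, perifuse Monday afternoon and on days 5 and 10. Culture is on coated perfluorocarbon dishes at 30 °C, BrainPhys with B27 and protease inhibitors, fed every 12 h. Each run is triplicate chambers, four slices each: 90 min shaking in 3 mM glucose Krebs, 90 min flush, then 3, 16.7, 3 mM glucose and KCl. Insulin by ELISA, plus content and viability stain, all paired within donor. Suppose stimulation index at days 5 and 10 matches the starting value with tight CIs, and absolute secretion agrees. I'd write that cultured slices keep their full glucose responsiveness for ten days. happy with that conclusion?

Let's follow a slice through Monday. It comes from an organ that has endured cold ischaemia, gets embedded in warm agarose, and is cut by a blade that ruptures acinar cells and releases digestive enzymes. Hours later, we ask it to define full glucose responsiveness. Its neighbours get five or ten days of feeding and oxygenation before taking the same test.

The three hours of shaking and flushing should clear leaked insulin and settle secretion at low glucose, so simple carryover is a small worry. But mitochondrial function, membrane integrity and coupling between beta cells may take longer to recover. Monday's response could therefore be blunted. If slices rebound overnight and then decline, days 5 and 10 could match Monday while sitting well below their recovered capacity. Tight intervals cannot exclude that, and absolute secretion shares the same reference point. Insulin content and viability would also miss it, because a living, well-stocked beta cell can still sense glucose poorly.

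The culture itself worries me less. At 120 µm on perfluorocarbon, oxygen supply should be adequate, while inhibitors and frequent feeding limit self-digestion. Living at 30 °C slows metabolism, but the long preincubation allows adjustment, assuming every run uses the same temperature. Uneven islet numbers are reasonably handled by randomising and pooling slices. KCl helps separate sensing from exocytosis, although injury could depress both.

I would hold back the word "full", because there is a real risk that the starting value reflects injured tissue. I am fairly confident the design cannot exclude this, though unsure how large the effect is. Add a perifusion after roughly 24 hours of recovery for each donor, and compare days 5 and 10 with that too. If they all agree, your claim is much stronger. Until then, write that responses at days 5 and 10 were comparable to those on the day of slicing.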